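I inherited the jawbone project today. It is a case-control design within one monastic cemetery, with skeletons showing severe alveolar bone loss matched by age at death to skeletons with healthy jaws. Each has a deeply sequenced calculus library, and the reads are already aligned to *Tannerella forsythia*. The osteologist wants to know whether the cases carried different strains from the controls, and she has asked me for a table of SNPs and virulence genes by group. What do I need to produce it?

A table made straight from those alignments could report two species as mild and aggressive strains of one. Old calculus often holds *Candidatus* Tannerella abscondita, whose reads settle on *T. forsythia* when nothing closer is offered. It lacks prtH and forsylisin, so its carriers would seem to have a disarmed strain with lots of SNPs. Neither depth nor damage would warn me.

So my first job is to learn who carries what. I'll assemble and bin each skeleton's reads separately, keeping bins at least 50% complete and under 10% contaminated, ideally 90% and 5%. I'll add isolates and ancient and modern metagenomic genomes from the whole genus, unnamed ones included, and run dRep at 95% average nucleotide identity. I want each cluster to form a clade with both species-derived and universal markers. I won't trust a poor singleton, and I'll consider merging clusters at 93–95% if the trees don't separate them.

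Then I can pick one reference per cluster, map against them all at once, flag mixed mouths, and make a SNP alignment for each species. Skeletons without an assembly get provisional labels.

For the genes, I'll annotate everything identically, build a pangenome, and compare cases with controls inside each species. If a contrast disappears then, it came from which species people carried. Any apparently new gene needs checking in relatives from other hosts, where its presence would favor loss over recent gain.

Before sending anything, I'll plot completeness and contamination beside the tree and revisit samples with excess SNPs or matching sets of missing genes. Absences need confirming in the reads, since repetitive KLIKK proteases such as forsylisin assemble badly. Genes near 35% GC may vanish from ancient data either way, so absence alone can't name a species. I should also tell her that lacking these genes doesn't prove a bacterium harmless.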